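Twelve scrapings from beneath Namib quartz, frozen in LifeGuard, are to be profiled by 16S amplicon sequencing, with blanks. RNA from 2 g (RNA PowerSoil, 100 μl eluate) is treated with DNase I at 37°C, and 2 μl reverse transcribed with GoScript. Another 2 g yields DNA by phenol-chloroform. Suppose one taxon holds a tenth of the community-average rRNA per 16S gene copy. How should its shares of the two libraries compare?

A taxon's share of the DNA library approximates its fraction of all 16S gene copies, while its share of the cDNA library approximates its fraction of all 16S rRNA. Dividing the second by the first gives its rRNA per gene copy relative to the community average, here 0.1. Operon number is already included in that definition, and primer bias largely cancels when both libraries use the same primers.

Genomic DNA surviving DNase treatment could pull the ratio towards one, and blanks would not reveal it. However, even slow-growing communities typically contain roughly hundreds of rRNA molecules per gene copy, and both RNA purification and DNase deplete DNA. Doubling the ratio to 0.2 would require genomic DNA to supply about 11% of the amplifiable template. A contribution of 1% would only raise it to 0.11. Serious distortion is therefore unlikely, as a reaction without reverse transcriptase could confirm.

The two extractions could also lyse this taxon with different efficiencies, particularly if it is a thick-sheathed cyanobacterium or a spore former. That could shift the ratio, perhaps by roughly twofold, but erasing the difference would take a tenfold relative bias, which nothing here suggests.

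The taxon's share of the cDNA library should be about one tenth of its share of the DNA library. For example, 5% of DNA reads would correspond to roughly 0.5% of cDNA reads.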